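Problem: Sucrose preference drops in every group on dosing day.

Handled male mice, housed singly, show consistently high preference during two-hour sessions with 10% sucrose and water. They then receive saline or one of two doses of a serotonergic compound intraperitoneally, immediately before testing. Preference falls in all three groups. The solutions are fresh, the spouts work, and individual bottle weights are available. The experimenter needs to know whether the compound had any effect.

Diagnosis: Subtract empty-cage drip and plot the two fluids separately. If water rose across groups while sucrose held steady, suspect the unfamiliar injection. Handling does not reliably prevent this response. Preference is 100 × sucrose / (sucrose + water), so with sucrose fixed at 1.8 mL, increasing water from 0.1 to 0.6 mL would turn 95% into 75%. Such a shift can imitate anhedonia or conceal a drug effect.

Remedy: Establish normal ranges from three or four uninjected sessions. Then give real saline injections just before testing on consecutive days, continuing until the retest. Expect the response to ease over several sessions. Injecting every other day can leave it intact, and normal drinking on the days off proves nothing.

Verification: Look for three injected sessions in a row with water and preference back in range. Use these as the new baseline and repeat the experiment with concurrent saline controls.

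Limits: That threshold is a rule of thumb, and the evidence on spacing is thin. Follow your own animals' water intake.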